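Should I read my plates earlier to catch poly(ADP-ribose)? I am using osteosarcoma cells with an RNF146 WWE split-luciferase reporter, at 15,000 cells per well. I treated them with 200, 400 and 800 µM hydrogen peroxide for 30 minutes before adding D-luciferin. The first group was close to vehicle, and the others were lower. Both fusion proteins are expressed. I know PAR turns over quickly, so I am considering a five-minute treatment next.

Your lowest dose is already four times the approximate ceiling for this reporter. Its 30-minute response increases from around 12.5 to 50 µM peroxide, after which luminescence is suppressed. Your entire series probably sits on the far side of the peak.

Rapid turnover is a tempting explanation, but PAR can remain after half an hour at a few hundred micromolar. The suspected problem is oxidative interference with the luciferase readout, although the mechanism is unsettled. Leave the timing alone until you have tried less peroxide.

1. Obtain a matched line with R163A in the WWE domain of the N-terminal luciferase fragment. This prevents binding and reveals changes in light unrelated to PAR. Ideally, express each fragment pair from one T2A-linked vector to balance their amounts.
2. Plate both lines the day before, with roughly eight wells for each condition. Your density is within the suitable range of 5,000–20,000 per well of a 96-well plate.
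3. Make 200 µM your top concentration and halve it repeatedly to about 3 µM. Include vehicle. For a single-dose check, use 50 µM, or 25 µM to stay further from suppression.
4. Incubate for 30 minutes, swap in medium with 150 µg/mL D-luciferin, and take one reading four minutes later. You do not need to inhibit PARG to get a signal.
5. Divide the average at each dose by the same line's vehicle average, and plot the two curves together.
6. Work where the sensor curve is heading upward and the mutant curve is horizontal. Where both sink, you have interference and cannot infer reduced PAR.
7. Finish by showing that a PARP inhibitor cuts the response and a PARG inhibitor boosts it.

The full series is worth running, because the ceiling has been defined in just one line and could move with your medium or density. Some cell lines also show little peroxide response. If yours stays flat at low doses, try a few hundred micromolar methyl methanesulfonate as another positive control.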